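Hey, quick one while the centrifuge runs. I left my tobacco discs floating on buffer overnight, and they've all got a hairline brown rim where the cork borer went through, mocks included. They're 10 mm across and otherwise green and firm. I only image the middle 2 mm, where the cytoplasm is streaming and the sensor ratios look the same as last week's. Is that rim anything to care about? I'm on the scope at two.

No, that rim is a normal wound response, so go ahead at two. The borer crushes a narrow band of cells, and their phenolics oxidise and turn brown overnight, which is why the mocks have it too. Your imaging area is about 4 mm from the cut, and firm green tissue, active streaming and unchanged ratios all say that it's healthy.

Just keep the rim out of your fields and any background regions, since browned tissue autofluoresces. I'd only discard a disc if the brown spreads inward, the centre goes soft or glassy, or streaming stops.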